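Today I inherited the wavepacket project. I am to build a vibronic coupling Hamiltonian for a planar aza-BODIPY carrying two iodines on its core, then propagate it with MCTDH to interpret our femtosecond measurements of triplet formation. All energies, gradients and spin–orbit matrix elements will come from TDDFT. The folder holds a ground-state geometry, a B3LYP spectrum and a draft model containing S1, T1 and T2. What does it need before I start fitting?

I should add the iodine lone-pair (nπ*) and C–I σ* states to the benchmark, and parametrize only with a functional that positions them properly. A wavepacket inherits bad gaps just as trajectories do.

The draft's states are probably all ππ*, with mutual spin–orbit coupling (SOC) of a few cm⁻¹. Large SOC needs a change between perpendicular p orbitals on one iodine. The nπ* states supply that, so they can matter even 2 eV above S1. Being charge-transfer states, they can sink by over 1 eV in B3LYP, inflating the (SOC/gap)² mixing severalfold.

First, I'll request about ten singlets and ten triplets from ADC(2) at the stored geometry. I'll keep adding roots until I have nπ* states from each iodine and the lowest πσ* and nσ* states.

Second, I'll repeat with B3LYP, M06-2X and BHLYP, holding the triple-zeta basis and iodine pseudopotential fixed. If the parametrization uses Tamm–Dancoff, so must this test.

Third, I'll align states by character and record energy, order, SOC and Λ = Σ c_ia² ∫|φ_i||φ_a| dr, with c_ia the normalized amplitudes from occupied orbital i to virtual orbital a. Below 0.3 suggests charge transfer. I expect 0.15–0.2 for nπ* states, in nearly degenerate singlet–triplet pairs, and 0.45–0.75 for ππ*.

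Fourth comes the decisive cut. Anything that seriously underestimates nπ* or σ* energies goes, and I'll rank what remains on singlet and triplet order and energies. I can live with S1 being 0.4 eV or more too high, and model absorption separately.

Fifth, my table will dictate which strongly coupled upper states enter the Hamiltonian.

Finally, I'll follow energies and SOCs toward the S1 minimum, with ADC(2) if affordable, and along out-of-plane bends, which mix iodine character into ππ* states.

Experience here is limited, and the functional's effect on crossing times is unmeasured. Propagating a second parametrization would show my own sensitivity.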